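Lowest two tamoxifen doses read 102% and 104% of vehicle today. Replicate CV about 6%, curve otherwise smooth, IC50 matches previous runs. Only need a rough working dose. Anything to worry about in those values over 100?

No, those values are fine. With a replicate CV of about 6%, readings of 102% and 104% are indistinguishable from vehicle, and doses that do nothing will land above 100% about half the time. Low tamoxifen concentrations can mildly stimulate some ER-positive lines, but differences this small aren't evidence of that.

Leave the points as they are, without clipping them to 100%, and read your working dose off the fitted curve. Use around the IC50 if you want a clear partial effect, or nearer the IC20 to IC30 if you need room to see a second treatment add to it. Keep the seeding density, serum and exposure time the same so that the dose carries over.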